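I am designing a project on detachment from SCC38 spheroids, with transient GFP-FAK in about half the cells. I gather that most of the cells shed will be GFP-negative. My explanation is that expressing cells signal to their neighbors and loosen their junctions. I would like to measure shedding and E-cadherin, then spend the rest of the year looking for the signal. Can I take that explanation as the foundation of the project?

Influence on neighbors is the likely explanation, but it is not established. Cells that look negative could be responding to their own faint or earlier expression, or to overexpression stress. You can rely on the shedding pattern itself, and on needing a separate baseline whatever its cause. Using negative cells as the control would tell you that FAK prevents detachment when transfection with it promotes detachment.

1. Alongside every transfection, grow GFP-only spheroids of similar size and transfection efficiency. This matters more than anything else in the design.

2. Assign each cell a GFP status and a location: interior, edge or detached.

3. Compute D as detached cells over counted cells, separately for the entire population, the positives and the negatives.

4. Take D(GFP-FAK) − D(GFP-only) for each group in each independent transfection. Avoid ratios, because the control value may be zero. Present the entire population first.

5. Make the same comparisons for junctional E-cadherin, interior against interior and edge against edge, without changing imaging settings. Expect weaker staining in negative cells, while positives mostly retain it inside nests and lose it at edges. A bulk measurement can conceal this, since total E-cadherin goes up slightly.

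6. Stain for vimentin and N-cadherin, because a partial mesenchymal transition can leave E-cadherin in place. In SCC38, expect these markers mainly in negative cells. Also track circularity, 4π × area/perimeter², which drops as strands grow out.

7. Test your explanation by mixing dye-labeled, never-transfected cells with GFP-FAK transfectants and, separately, with GFP-only transfectants. Score detachment and junctional staining in the labeled cells, which have no transfection history of their own.

Put the mixing experiment early in your schedule. Claim an effect on neighbors, and start searching for how it is transmitted, only if the labeled cells change with GFP-FAK partners and do not change with GFP-only partners.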